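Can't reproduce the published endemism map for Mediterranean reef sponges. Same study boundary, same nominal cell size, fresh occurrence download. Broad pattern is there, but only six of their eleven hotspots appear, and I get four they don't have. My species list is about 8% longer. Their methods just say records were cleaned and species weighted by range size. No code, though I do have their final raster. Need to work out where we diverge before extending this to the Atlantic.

My best bet is that the input data differ. An 8% longer list suggests unmerged synonyms or newly recorded species, and both tend to have tiny ranges that create hotspots. I'd check in this order, changing one thing at a time.

1. Use their raster as your template, since a different origin or projection can move hotspots at the same cell size.
2. Cut your records to their download date, using year added if available. Resolve names against the World Porifera Database, and drop fossils, introduced species, inland points and centroids. Allow a coastal buffer for genuine shore records.
3. Check the formula. Weighted endemism sums inverse range sizes, while the corrected version divides by richness, so values confined to 0 to 1 suggest correction or rescaling. Also try global against Mediterranean ranges, and occupied cells against hulls.
4. Apply one hotspot threshold to both rasters, because some misses may sit just below the cutoff.

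The quickest diagnostic is to list the species driving your score in the nine disputed hotspots. Extra peaks dominated by recent or doubtful names implicate the data, peaks displaced by one cell implicate the grid, and differences tracking richness implicate the formula.

If a gap remains, ask the authors for their species list and download DOI. Failing that, document it and run both seas through your own pipeline. Hotspots resting on species known from one or two localities may just mark collecting sites, so for that extension, check which survive weighting by 1/(range area + c), with c running from zero to many times the area of a single-locality range.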